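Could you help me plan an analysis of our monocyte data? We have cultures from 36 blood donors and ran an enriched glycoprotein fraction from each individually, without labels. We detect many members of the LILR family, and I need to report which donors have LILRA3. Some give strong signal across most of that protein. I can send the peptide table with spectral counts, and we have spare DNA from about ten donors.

Please send the table. Donors lacking LILRA3 may still show several of its unique peptides, so a two-peptide threshold could overcall it, and a zero-peptide requirement could miss true negatives.

1. We will genotype your spare DNA, hoping to find a negative that reveals your background.
2. We will map peptides matching only LILRA3 onto the mature protein. Coverage will be 100 × residues covered in one donor / residues covered in any donor.
3. We will plot coverage against mean counts for non-overlapping exclusive peptides spanning that region, setting cutoffs between the clusters. Without clusters, we will report abundance.
4. Donors with strong signal almost throughout will be positive, and those with sparse traces probably negative. The others will stay unresolved.
5. We will check run quality using an abundant LILR expected in everyone, and check calls against the genotypes, since this test has had little validation.

Keep further runs separate if you can. Mixed TMT batches can give negatives nearly full coverage, so they need intensity comparisons with in-batch known negatives and independent confirmation.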